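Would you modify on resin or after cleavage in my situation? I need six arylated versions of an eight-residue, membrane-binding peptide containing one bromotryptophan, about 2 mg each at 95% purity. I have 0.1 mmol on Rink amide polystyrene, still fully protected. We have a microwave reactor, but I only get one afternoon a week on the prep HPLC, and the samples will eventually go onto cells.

I'd modify on resin. Washing removes most of the palladium, ligand and boronic acid, giving you the best chance of one prep run per compound.

First cleave a few beads to check the parent. Then take six 12 µmol portions, each enough for 2 mg at about 15–20% overall yield, and reserve the rest. Keep the N-terminus Boc-protected or capped, since Fmoc won't reliably survive.

For a Suzuki coupling, pilot a few milligrams with 5 equivalents of boronic acid, 10 mol% Pd(dppf)Cl2 and 5 equivalents of potassium phosphate in degassed 9:1 DMF/water, at 80 °C for 30 minutes in the microwave. Check a test cleavage and repeat with fresh reagents until the bromide is gone, as it may elute close to your product. If it stalls, try SPhos Pd G2 in dioxane/water.

Wash with sodium diethyldithiocarbamate in DMF, then thoroughly with DMF and DCM, and cleave with 95:2.5:2.5 TFA/TIS/water. Work out the gradients analytically beforehand, and allow two prep afternoons.

Switch to solution coupling if the resin reaction stays incomplete or an aryl group won't tolerate TFA, purifying the parent once in bulk.

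Before cell work, exchange TFA for chloride and check palladium by ICP-MS. Take some parent through the same treatment without catalyst as a comparator, and run a blank containing any residual palladium level you find.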